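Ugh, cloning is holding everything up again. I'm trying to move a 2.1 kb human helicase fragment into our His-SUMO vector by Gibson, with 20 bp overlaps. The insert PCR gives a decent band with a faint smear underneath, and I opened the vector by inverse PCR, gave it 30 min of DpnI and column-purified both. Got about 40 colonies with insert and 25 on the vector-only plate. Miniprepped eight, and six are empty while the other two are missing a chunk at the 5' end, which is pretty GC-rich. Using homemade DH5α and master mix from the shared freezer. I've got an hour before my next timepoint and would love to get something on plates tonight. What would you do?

I'd clean up both fragments and reassemble tonight. The empties are probably surviving template plasmid, and the deletions probably come from misprimed products in that smear.

1. Give the vector another 30 minutes with fresh DpnI in its buffer while you run the insert on a gel.
2. Cut out the 2.1 kb band tightly, extract it and column-purify the vector.
3. After your timepoint, assemble 50 ng vector with twofold molar insert for an hour at 50°C, using fresh mix if possible.
4. Transform 2 µl alongside vector-only and unassembled vector controls. Colonies on the latter indicate surviving template.

Meanwhile, colony-PCR the remaining colonies with flanking primers and 5% DMSO, since you only need one. If deletions persist, reamplify with GC enhancer and 30 to 40 bp overlaps, or order that end codon-optimised.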